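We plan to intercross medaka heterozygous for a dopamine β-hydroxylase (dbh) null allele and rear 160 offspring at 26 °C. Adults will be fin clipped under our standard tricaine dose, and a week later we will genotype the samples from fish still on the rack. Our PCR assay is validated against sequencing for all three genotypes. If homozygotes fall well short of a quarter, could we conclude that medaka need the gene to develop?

Miscalled genotypes would be most people's first thought, but your sequencing covers that. I am more interested in the drug exposure that comes before your count. A standard dose is one that ordinary animals tolerate, and any genotype that tolerates less can vanish before it is recorded. If tricaine kills your homozygotes and their samples go unread, you will blame development for a shortage created on clipping day.

For medaka this is only a suspicion, but it has a precedent. Zebrafish lacking dbh reach adulthood in Mendelian proportions, then often die after the usual 0.16 mg/ml tricaine, although they survive 0.08 mg/ml. They also sometimes die around mating. Nobody knows the mechanism.

Genotype every sample, including those from dead fish. About 40 homozygotes at clipping, followed by deaths concentrated among them, would implicate the procedure. Before that, agree on a small, reduced-dose pilot with your veterinarian, since the zebrafish figures may not transfer. Model it on the zebrafish rule, under which any ungenotyped group that might include homozygotes gets 0.08 mg/ml from the first fish.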